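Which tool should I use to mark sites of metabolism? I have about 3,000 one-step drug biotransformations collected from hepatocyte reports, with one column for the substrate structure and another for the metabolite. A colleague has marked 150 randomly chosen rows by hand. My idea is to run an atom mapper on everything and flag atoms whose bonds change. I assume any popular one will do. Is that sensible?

The choice matters a lot here. Start with maximum common substructure (MCS) alignment. LocalMapper is about as good, but with RXNMapper you could lose exact agreement on nearly one extra row in five.

Your columns omit co-reactants, so added atoms come from nowhere. RXNMapper can pair a new hydroxyl with an existing carbonyl oxygen, which flags the untouched carbonyl along with the real site. This is the likely explanation, though the evidence is narrow and does not apply to balanced reactions.

Standardise charges and tautomers, align, and then apply chemical rules. For additions, mark the atom gaining a neighbour. For losses, mark the departing carbon at the cut, or the retained neighbour if a heteroatom leaves. For carboxylic ester hydrolysis, mark the carbonyl carbon. Include symmetry equivalents and review complex changes manually.

Use your colleague's rows to count exact, partial and neighbour-only matches separately. Accepting any overlap can make RXNMapper look best, because extra labels go unpunished. Open the partial matches and look for old atoms mapped into new groups.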